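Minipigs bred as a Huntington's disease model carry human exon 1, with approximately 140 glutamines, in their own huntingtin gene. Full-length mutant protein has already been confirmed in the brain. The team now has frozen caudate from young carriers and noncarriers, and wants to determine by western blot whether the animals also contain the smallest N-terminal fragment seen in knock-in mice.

The procedure follows from the fragment's history. Cleavage or incomplete splicing produces it from an endogenous gene, so little is present. Some may then aggregate. Therefore, load whole sonicated lysate and transfer the stacking region, where aggregates lodge.

The scarce soluble portion must next stay on the membrane. PVDF can lose it while keeping longer huntingtin, so the earlier full-length result offers no assurance. Use nitrocellulose.

An antibody must then bind. A long repeat ought to favor 1C2, yet 1C2 can overlook this fragment. Epitope masking is a possible but unproven explanation. Use mEM48, titrated from 1:50, which binds just beyond the proline-rich region and shows both forms.

Finally, polyglutamine proteins migrate anomalously, so calculated mass cannot locate the band. With 140 glutamines, expect around 50 kDa on gradient Tris-glycine gels and as much as 100 kDa on Tris-acetate. Require comigration with an exon 1 control of matching repeat length, and absence from noncarriers.

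These premises come from mice, and reports conflict. Test both antibodies and membranes on pig tissue before trusting a negative.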